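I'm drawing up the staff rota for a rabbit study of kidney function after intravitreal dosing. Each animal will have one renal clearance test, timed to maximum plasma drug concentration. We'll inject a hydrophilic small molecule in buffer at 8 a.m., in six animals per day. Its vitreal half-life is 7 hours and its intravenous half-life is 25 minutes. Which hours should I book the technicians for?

The rota depends on when drug reaches the circulation, and your ocular figure only tells you when it leaves the injection site. Those clocks can differ considerably, because any pool along the route takes time to fill and drain.

With instant passage from vitreous to blood, your numbers put the peak shortly before 10 a.m. Yet a compound like this can peak 10–24 hours after injection, probably because it passes through another stage nearly as slow as the first. That would be between 6 p.m. and the next morning. A mid-morning test could then miss a renal effect and give false reassurance.

Experience varies between labs, and some drugs really do peak early, so check before booking night shifts. Simulate both direct entry and a transit compartment, starting its rate at 0.1 per hour and going threefold higher and lower. Staff one pilot with bleeds at 0.5, 1, 2, 4, 7, 10, 14, 18, 24, 32 and 42 hours. Estimate the transit rate from those concentrations, keeping the independently measured vitreal and systemic rates fixed. Then centre the technicians' hours on the confirmed peak, moving the injection time if necessary.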